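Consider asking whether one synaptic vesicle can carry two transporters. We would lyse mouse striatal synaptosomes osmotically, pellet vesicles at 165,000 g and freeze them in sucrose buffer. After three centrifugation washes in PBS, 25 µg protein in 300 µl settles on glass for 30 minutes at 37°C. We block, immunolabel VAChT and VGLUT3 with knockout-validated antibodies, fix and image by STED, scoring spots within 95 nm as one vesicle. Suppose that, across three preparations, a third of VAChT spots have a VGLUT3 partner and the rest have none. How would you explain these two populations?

A synaptic vesicle is about 40 nm across, so two touching vesicles could pass a 95 nm cutoff, and pelleting and freezing can cause clumping. However, cholinergic vesicles are a small minority in striatum, and clumps formed after lysis should mostly join them to unrelated, unlabelled vesicles. If roughly 2 to 5% of all vesicles carry VGLUT3, each VAChT vesicle would need about 8 to 20 close neighbours to reach one-third pairing. That requires extensive packing, well beyond occasional doublets. Random overlap likewise requires roughly 14 VGLUT3 spots per square micrometre, which would be evident in the images and measurable by shifting one channel.

Incomplete labelling works in the opposite direction. Vesicles with few VGLUT3 copies may be missed, but for every VAChT vesicle to carry it, detection would have to fail two-thirds of the time. A more modest undercount is likelier.

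With well-separated spots and little overlap after channel shifting, the best explanation is that some cholinergic vesicles carry both transporters, while others carry VAChT with little or no VGLUT3. Because striatal cholinergic interneurons express both, this suggests unequal sorting among vesicles or terminals, with some VAChT-only vesicles coming from brainstem inputs. One third is an approximate share, and it indicates a capacity for acetylcholine and glutamate co-storage without demonstrating co-release.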